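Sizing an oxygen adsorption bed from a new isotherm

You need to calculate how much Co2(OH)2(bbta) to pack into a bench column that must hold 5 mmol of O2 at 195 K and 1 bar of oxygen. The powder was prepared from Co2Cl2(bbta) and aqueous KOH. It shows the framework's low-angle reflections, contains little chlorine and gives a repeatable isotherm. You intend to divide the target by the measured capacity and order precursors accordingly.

Establish purity before fixing the bed mass. The KOH treatment can deposit nonporous Co(OH)2, which a chlorine assay cannot reveal. If it makes up a fifth of the powder, capacity falls by about a fifth and the calculated bed grows by a quarter.

Prepare a reference batch with weak base, which keeps free hydroxide low and is probably less apt to remove cobalt. Immerse desolvated Co2Cl2(bbta) in three successive portions of 1 M aqueous ammonia, each 100 mL per 100 mg, for 24 hours apiece at room temperature. Steep it in daily changes of water for at least three days, until the washings are no longer basic. After a methanol rinse, evacuate it at 160 °C for 12 hours and transfer it under nitrogen.

Remeasure, then use mass = 5 mmol ÷ capacity. Clean material should hold roughly 7.5 mmol/g, implying an equilibrium minimum of about 0.7 g.

Support for switching bases is limited and inconsistent across laboratories. Compare both batches by full-range diffraction and CHN analysis before ordering.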